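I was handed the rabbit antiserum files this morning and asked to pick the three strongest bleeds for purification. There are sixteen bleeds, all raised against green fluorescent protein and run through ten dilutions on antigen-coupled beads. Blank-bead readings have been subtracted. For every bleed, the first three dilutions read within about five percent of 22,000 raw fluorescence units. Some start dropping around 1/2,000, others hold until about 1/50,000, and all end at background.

My first thought is to use half-maximal titers, but would they hide anything? They would if the bleeds flattened at very different heights, which polyclonal samples can do on beads. Each EC50 is measured against its own curve's maximum, so a feeble curve could then outrank a tall one. I would need the area under the curve or a fixed-dilution signal to keep the height.

Here, though, every bleed sits at about 22,000 across three dilutions, and nobody has rescaled those numbers. They share a ceiling. What separates them is how far they can be diluted before the signal falls, so EC50 suits the job. The concentrated wells alone would tell me almost nothing about their order.

I will fit the usual four-parameter logistic curve to each bleed, check that the slopes are comparable and that measured points bracket each midpoint, and express EC50 as a reciprocal dilution. The three bleeds with the largest values go to purification, and I will mention any near tie for third place.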